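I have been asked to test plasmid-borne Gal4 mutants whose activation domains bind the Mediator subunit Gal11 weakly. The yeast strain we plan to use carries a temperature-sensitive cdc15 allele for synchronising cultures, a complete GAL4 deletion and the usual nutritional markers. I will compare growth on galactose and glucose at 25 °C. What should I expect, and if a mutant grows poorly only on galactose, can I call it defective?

Weak binders in a temperature-sensitive strain make me pause. When the host makes a heat-inactivated version of the protein under test, such mutants can look worse than they do after that version is depleted. Competition for the partner is one possible reason, and the mutant's own heat sensitivity is another. Gal4 also dimerises, and resident subunits can mask defects in proteins that do that. Results are not uniform across labs, so in such a host I would check for myself by removing the resident protein.

But this strain's conditional allele is in CDC15, and GAL4 is deleted. My plasmid provides all the Gal4, and the plates never go to a restrictive temperature.

I expect wild type to grow well on galactose, empty vector to grow little or not at all, and both to grow on glucose. Binding alone won't tell me where each mutant falls. I will run the usual dilution series with those controls and count a reproducible, galactose-specific shortfall as a defect of the mutant.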